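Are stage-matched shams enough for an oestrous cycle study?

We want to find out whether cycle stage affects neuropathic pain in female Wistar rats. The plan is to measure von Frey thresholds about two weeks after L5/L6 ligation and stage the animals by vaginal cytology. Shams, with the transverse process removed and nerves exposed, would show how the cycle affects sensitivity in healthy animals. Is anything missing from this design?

Add age-matched naive females, because you cannot yet say that the shams represent healthy animals. Among young male Wistars, some shams, at least, have heightened responses to strong forces on the operated side at two weeks, even though threshold and weight bearing are indistinguishable from those of naive rats. Results vary from lab to lab, and a finding in males only gives you reason to look in females. If it does occur in yours, your "healthy" cycle effect could include an effect on postoperative hyperalgesia.

Give all groups the same handling, smears and test days, and record stage at both baseline and endpoint. At each session, press filaments from 0.008 to 100 g against the hind sole, working upwards, with five applications each and gaps of at least 5 s. Other von Frey protocols may do just as well, and your ethics approval must cover the repeated painful stimulation.

Film so that nobody can see the rats' backs, and code the files. Give 0 for no reaction, 1 for a slight leg muscle contraction with no movement, 2 for withdrawing, 3 for shifting the body away, and 4 for licking or biting the paw.

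For each session, plot the average score per filament against force. Measure the area that lies both beyond the rat's preoperative threshold force and above a score of 1.2. Subtract baseline from endpoint and leave decreases negative, or even untouched rats will seem to gain sensitivity.

Use the naive animals' session-to-session variability to settle on an excess worth caring about. Then estimate the sham-minus-naive difference, accounting for stage. You can describe shams as recovered on this test if ligated rats score high and the confidence interval stays completely below that excess. A wide interval that merely includes zero does not qualify.

Plan on naive, sham and ligated rats at every stage, and keep all three groups unless your shams meet that standard.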